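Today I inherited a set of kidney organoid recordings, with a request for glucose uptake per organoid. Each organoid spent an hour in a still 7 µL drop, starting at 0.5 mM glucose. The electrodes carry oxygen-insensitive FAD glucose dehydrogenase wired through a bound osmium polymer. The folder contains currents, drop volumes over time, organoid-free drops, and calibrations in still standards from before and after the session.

Small, unperfused drops make me ask what carries the signal. With a peroxide-detecting glucose oxidase sensor, hydrogen peroxide can collect in the liquid and keep generating current while glucose declines. For that sensor I would want an enzyme-free electrode and blank drops, followed by a model of both species if the interference proved large.

These sensors use a dehydrogenase, though. Its electrons reach the electrode through the attached polymer, so there is no pool of peroxide feeding the signal. A peroxide clearance term would describe nothing in this experiment, and I can calibrate directly.

I will confirm that the opening and closing slopes agree, then calculate C = (I − background)/slope. Multiplying each concentration by the volume at that moment gives the glucose amount and takes care of evaporation. The decline in amount per unit time is total consumption. From that I will subtract the loss in organoid-free drops at comparable glucose, which covers what the sensor uses, and report the remainder as uptake per organoid.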